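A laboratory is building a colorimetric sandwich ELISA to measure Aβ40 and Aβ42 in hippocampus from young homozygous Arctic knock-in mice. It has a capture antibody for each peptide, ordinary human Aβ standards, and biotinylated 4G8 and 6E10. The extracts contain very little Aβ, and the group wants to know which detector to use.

In the linear range, signal is S = B + kfC, where B is background, k is the standard slope, C is concentration and f is the sample peptide's relative response. With blank noise σ, the detection limit is about 3σ/(kf).

The Arctic substitution lies within 4G8's epitope and may lower f. However, k and σ also differ between detectors, so epitope position cannot rank them. Therefore, serially dilute one pooled extract with both, and keep whichever quantifies furthest with acceptable linearity and spike recovery.

Readings equal fC, so absolute concentrations need Arctic standards, whereas Aβ42/Aβ40 holds if both peptides share f.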